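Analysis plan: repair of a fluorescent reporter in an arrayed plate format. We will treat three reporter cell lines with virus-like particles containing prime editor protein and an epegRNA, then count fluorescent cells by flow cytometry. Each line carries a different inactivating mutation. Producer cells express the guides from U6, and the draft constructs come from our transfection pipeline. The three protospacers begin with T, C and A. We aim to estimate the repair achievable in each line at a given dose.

Spacer length will be settled before production. Standard pipelines prepend G to protospacers like these, giving 21 nucleotides. Particles supply editor briefly and guide tends to be scarce, so this extension, which probably impairs loading, can lower editing roughly three- to fivefold at some targets. A cytometer will register that loss just as sequencing would.

1. For each line, we will build the native 20-nucleotide spacer and a 20-nucleotide version with G replacing position one. The extended spacer will serve as a comparator.
2. We will sequence the promoter junctions to exclude a G contributed by cloning.
3. Variants will be produced and concentrated together, matched by capsid ELISA, and applied in replicated dilution series.
4. After about three days, we will measure fluorescence and sequence companion wells. Editing efficiency will be correctly edited reads without indels divided by all aligned reads.
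5. Each line's estimate will use its best construct, selected at doses below saturation.

Support for the shorter spacers comes from few targets in cultured cells, so we will not presume a winner for any line.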